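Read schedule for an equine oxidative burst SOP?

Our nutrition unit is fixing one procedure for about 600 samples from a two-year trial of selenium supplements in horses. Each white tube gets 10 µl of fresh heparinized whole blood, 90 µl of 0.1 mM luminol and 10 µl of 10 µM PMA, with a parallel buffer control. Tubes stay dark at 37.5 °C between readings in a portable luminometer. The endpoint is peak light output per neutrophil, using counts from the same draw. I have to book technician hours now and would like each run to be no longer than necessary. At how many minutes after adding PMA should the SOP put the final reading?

The endpoint is a peak, so the last reading must fall after the maximum in slow samples as well as typical ones. A run that ends during the rise still returns a highest value, and that value looks exactly like a weak burst. The tempting choice is about 30 minutes, since PMA activates isolated neutrophils quickly, but nothing supplied establishes that timing for equine whole blood.

Insufficient stimulus is an unlikely cause of a low reading, because the final PMA concentration is about 0.9 µM, which is ample. Cooling should matter little with tubes returned to 37.5 °C between readings. Hemoglobin absorbs some of the light, but the blood is diluted elevenfold, and absorption mainly changes the height of the curve. Neutrophil counts correct for cell number and the buffer tube accounts for spontaneous activity. Neither can reveal a maximum that occurred after reading stopped.

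Slow development of the signal is the explanation that survives. Luminol emission depends on myeloperoxidase as well as oxidase activation, and in whole blood it competes with plasma antioxidants and red cell scavenging. The light can therefore crest well after the oxidase switches on. Species also differ in these properties, so a window borrowed from human blood is poorly supported. A broad equine response peaking around an hour is plausible, although the recipe alone cannot establish it.

This matters particularly in a selenium trial. Supplementation can alter glutathione peroxidase activity and thus peroxide removal, potentially changing the shape of the curve. With a short window, a delay could be reported as suppression. Stopping at 60 minutes would leave no descending limb for a late sample, whereas two hours probably buys mostly decay. Staggering tubes during incubation should absorb part of the labor cost.

Put the final reading at 90 minutes after PMA, reading every five minutes, and book hours accordingly. Flag any curve whose highest value is its last as a lower bound on the peak. I am fairly confident that 30 minutes carries a real risk of truncation, and moderately confident that 90 will cover nearly all samples.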